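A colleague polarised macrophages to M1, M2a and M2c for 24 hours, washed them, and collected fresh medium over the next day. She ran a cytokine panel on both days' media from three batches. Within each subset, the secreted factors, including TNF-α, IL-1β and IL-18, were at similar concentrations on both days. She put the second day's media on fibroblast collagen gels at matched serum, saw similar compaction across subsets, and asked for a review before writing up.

Her comparison can stand. Collecting after a wash misleads when M1 cells release their distinguishing cytokines early, so that these are discarded with the polarising agents. One then has to rebuild the first day's secretions from recombinant factors and confirm that, with the agents added back, they act like the original medium. Here, however, her panel shows that those cytokines persisted into the medium the gels received, so there is nothing to rebuild. She should report that she detected no subset difference under these conditions, giving confidence intervals and the cytokine measurements.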